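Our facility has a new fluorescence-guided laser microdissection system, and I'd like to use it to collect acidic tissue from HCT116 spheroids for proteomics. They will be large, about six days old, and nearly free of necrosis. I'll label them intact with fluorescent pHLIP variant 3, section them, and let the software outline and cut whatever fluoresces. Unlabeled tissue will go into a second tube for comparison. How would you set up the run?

Change the rule for drawing the outlines before you cut anything. In these spheroids, pHLIP gives a moderately fluorescent outer 50 µm, a dimmer zone at 50-100 µm, and a core that is much brighter than either. The outer band is nonspecific labeling. Cutting everything fluorescent would pool it with the acidic core, and no later analysis of that tube could separate their proteins.

You can identify the unwanted band with K-pHLIP, which cannot insert into membranes. It gives roughly the same rim signal and no core labeling.

1. Plate 750 cells per well in DMEM with 10% fetal bovine serum in ultra-low attachment 96-well plates. Centrifuge at 600 rpm for 5 minutes, and use the spheroids at 4-7 days, while necrosis is still slight.
2. Begin with 2 µM Alexa 568 pHLIP variant 3 for 24 hours. Treat separate, matched spheroids with the same dose of Alexa 594 K-pHLIP. Include a fixable dead-cell stain in a few of each.
3. Rinse twice with PBS, fix with 4% paraformaldehyde, embed in OCT, and collect 5 µm equatorial cryosections. Tell the proteomics staff that the material will be fixed.
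4. Image both sets at unchanging gain and exposure, and graph the signal from surface to center.
5. Inspect the stained spheroids. A living core labeled only by pHLIP means you can proceed. If fluorescence tracks dead cells, switch to younger spheroids. If the control also labels the core, measure pH independently. If the core is faint, vary spheroid size and incubation time.
6. Use the control profile to exclude the rim from the cutting outlines on the pHLIP sections.

Collect the interior that only pHLIP labels as your acidic sample, put pHLIP-negative tissue in the comparison tube, and leave the fluorescent rim on the slide.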